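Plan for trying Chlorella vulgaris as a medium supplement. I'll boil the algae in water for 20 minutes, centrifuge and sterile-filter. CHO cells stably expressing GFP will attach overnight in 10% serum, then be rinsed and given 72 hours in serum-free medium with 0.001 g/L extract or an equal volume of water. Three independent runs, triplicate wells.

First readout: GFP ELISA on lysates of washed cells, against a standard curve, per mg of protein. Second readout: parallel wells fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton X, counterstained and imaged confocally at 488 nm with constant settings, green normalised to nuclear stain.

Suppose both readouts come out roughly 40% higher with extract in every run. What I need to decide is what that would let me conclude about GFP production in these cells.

My first thought is that an algal extract could add its own fluorescence under 488 nm light. But 0.001 g/L is only 1 μg/mL, hot water extracts chlorophyll poorly, and chlorophyll emits mainly red. Flavins do emit green, but traces would have to survive fixation, permeabilisation and washing and still equal 40% of the GFP signal. That seems very unlikely, and it wouldn't explain a matching rise in an ELISA on washed cells.

Next I wonder about the denominators. Serum withdrawal can change cell size and survival, and less protein per cell would inflate GFP per milligram. Protein would have to fall by nearly 30% with GFP unchanged, though, and the nuclear signal would have to fall similarly to fool the imaging. A real increase is much simpler, and the raw protein values and nuclear counts will show any large shift.

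Finally, I consider what accumulation means. GFP is long-lived, so its level reflects synthesis, degradation and dilution by division. Better maintained synthesis during serum starvation is plausible, but slower division could contribute. Similar or higher cell counts with extract would argue against that.

I would conclude that the extract raises GFP content by roughly 40%, per cell and per unit protein, relative to water over 72 hours in serum-free medium. Provided cell numbers hold up, that is also a real gain in GFP yield per well. The plan supports this as it stands, although it doesn't identify the mechanism or show that the extract matches serum.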